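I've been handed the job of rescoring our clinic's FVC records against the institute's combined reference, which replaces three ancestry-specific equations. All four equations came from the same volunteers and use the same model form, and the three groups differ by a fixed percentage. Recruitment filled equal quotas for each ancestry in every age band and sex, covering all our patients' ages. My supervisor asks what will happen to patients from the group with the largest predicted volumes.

Could the combined curve overtake that group's curve? That can happen when groups carry constant weights while their mix changes with age, so that the fit mistakes changing membership for aging. It is the suspected reason GLI 2023 FVC exceeds the 2012 European prediction in very old people.

Here, though, the quotas hold each group at a third throughout. There is no shift to absorb, so I can expect an intermediate prediction as usual. I'll calculate 100 × measured FVC / combined prediction and tell my supervisor that these patients' percentages will rise.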